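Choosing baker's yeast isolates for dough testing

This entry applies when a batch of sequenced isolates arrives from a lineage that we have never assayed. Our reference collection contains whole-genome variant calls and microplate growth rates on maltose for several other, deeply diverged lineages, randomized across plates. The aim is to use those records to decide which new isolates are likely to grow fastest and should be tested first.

1. Correct growth rates for plate and run, but do not center them by lineage. Genetic differences between lineages may help estimate effects of variants segregating in the new batch.

2. Compute a genomic relationship matrix, G, over reference and incoming isolates together, because predictions pass through these relationships.

3. Fit genomic BLUP as y = μ + u + e, with Var(u) = Gσ², and prioritize high predicted u. Include no fixed effect beyond μ. A lineage factor usually weakens ranking within an unassayed lineage. Fixed principal components occasionally ruin it, probably by extrapolating unshrunk slopes.

4. Check this default on our collection, since findings differ between laboratories. Remove each reference lineage completely, refit every candidate model, and correlate predicted with observed growth within that lineage. Random splits leave lineage mates in training and can make a harmful model look equally good.

5. Accept structure terms only if they help consistently. Review the worst lineage as well as the mean, because averages can obscure a rare, large failure.

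6. Flag batches with few links to the reference set after the leading components are subtracted from G, as their rankings deserve less trust.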